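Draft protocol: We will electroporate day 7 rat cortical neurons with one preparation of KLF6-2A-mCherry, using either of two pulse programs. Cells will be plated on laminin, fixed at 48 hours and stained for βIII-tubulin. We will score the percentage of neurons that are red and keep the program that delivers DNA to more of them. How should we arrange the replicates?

Comments: Your gene shares a reading frame with its marker, and such an arrangement can weaken a protein while the marker still shines. For unknown reasons, this construct can lose most of KLF6's effect on neurite growth. A test of that effect would need untagged KLF6 with a separate reporter, at four parts to one, before replication was worth discussing.

You, however, are counting cells that received DNA. A red neuron counts whether or not its neurites lengthen, and both programs deliver the same plasmid. Weakened KLF6 cannot change which delivers better, so keep the construct.

1. Split each litter's cell suspension between the programs, with equal cell numbers and DNA.
2. Repeat with at least three litters, alternating which program runs first.
3. Count coded fields, and compare percentages paired by litter.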